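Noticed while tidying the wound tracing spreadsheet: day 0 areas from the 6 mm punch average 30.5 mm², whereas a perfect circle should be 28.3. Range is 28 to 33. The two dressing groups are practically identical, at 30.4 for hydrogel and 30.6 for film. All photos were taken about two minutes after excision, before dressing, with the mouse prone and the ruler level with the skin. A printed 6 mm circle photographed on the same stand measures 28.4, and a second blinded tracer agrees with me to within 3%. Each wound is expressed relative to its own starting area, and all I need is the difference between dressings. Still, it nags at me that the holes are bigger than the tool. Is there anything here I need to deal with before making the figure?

No, there's nothing to fix, and you can go ahead with the figure. Skin is under resting tension, so the edges of a full thickness wound pull back as soon as the disc is removed. A hole slightly larger than the punch is expected.

The difference is also smaller than it looks when expressed as area. A 30.5 mm² circle has a diameter of 6.23 mm, so the edge has moved outward by only about 0.12 mm. Your whole range corresponds to diameters of roughly 6.0 to 6.5 mm, which is consistent punching.

You've already done the checks that matter. The printed circle shows that your calibration is right, the second tracer shows that the outlines are reproducible, and the groups start within 0.2 mm² of each other. Since the photos were taken before dressing, neither treatment could have influenced the baseline. Keep dividing each wound by its own measured day 0 area, as that accounts for the small differences in starting size.

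For the figure, plot percentage of starting area against time, showing individual mice along with the group means, and report the difference between dressings with its 95% confidence interval. If a mouse has two wounds with the same dressing, average them or include mouse in the model. One sentence in the methods will cover the baseline: "Wounds were made with a 6 mm punch, and areas were normalised to each wound's area about two minutes after excision (mean 30.4 mm² for hydrogel and 30.6 mm² for film)."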